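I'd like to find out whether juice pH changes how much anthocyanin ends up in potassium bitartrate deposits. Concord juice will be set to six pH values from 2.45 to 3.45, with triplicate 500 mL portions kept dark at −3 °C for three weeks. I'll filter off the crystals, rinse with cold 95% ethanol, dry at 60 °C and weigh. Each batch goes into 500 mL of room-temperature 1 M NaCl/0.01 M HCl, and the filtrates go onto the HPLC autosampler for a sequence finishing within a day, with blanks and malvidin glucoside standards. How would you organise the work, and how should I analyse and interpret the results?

If this experiment gave a wrong answer despite clean blanks and good standards, the likely culprit would be pigment lost from the samples, since the standards never pass through the crystal workup.

Working backwards, the last opportunity is the autosampler wait. Dissolved bitartrate will buffer your extract upwards from pH 2, to roughly 2.5–3 depending on crystal mass, so stability could differ between treatments. However, anthocyanins at that acidity, kept cool and dark, generally last days to weeks. I would roughly expect losses of a few percent at most in a day, whereas a misleading trend would need much larger losses that tracked treatment. Reinjecting the first extract at the end will confirm this.

Before that come rinsing and drying. Ethanol removes adhering juice and some surface pigment, and heat can degrade what remains exposed. Pigment enclosed in dry crystals is fairly well protected, though, so a brief, fixed rinse and consistent drying are unlikely to manufacture a large pH effect. You will be measuring pigment retained in washed crystals.

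I would go ahead as planned. Adjust one juice lot with HCl or NaOH to avoid adding potassium or tartrate, match volumes, and record pH and anthocyanins before and after storage. Process the bottles in three blocks, each containing all six pH values. Stir until the crystals dissolve fully, which the likely gram or few should do in 500 mL, and randomise injection order.

Quantify at 520 nm as malvidin glucoside equivalents. Plot crystal mass, pigment per gram of crystal, and total deposited pigment as a percentage of the starting amount against measured pH, allowing for curvature. Compare individual anthocyanin proportions with the juice to detect selective uptake. Expect more crystals towards the higher pH values, where bitartrate is more abundant. A change in pigment per gram would show that pH affects incorporation as well as the amount of deposit.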